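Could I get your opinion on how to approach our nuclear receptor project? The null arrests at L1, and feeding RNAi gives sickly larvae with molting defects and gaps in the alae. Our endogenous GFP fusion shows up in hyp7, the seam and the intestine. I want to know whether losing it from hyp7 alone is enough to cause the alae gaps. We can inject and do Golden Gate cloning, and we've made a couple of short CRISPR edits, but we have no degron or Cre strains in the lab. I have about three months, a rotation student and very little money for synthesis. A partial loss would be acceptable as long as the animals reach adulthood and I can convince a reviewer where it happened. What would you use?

I'd express a GFP hairpin, built by Golden Gate, from the hypodermal dpy-7syn1 promoter (native dpy-7 is weakly active in dividing seam cells). It can silence hyp7 and spare the seam despite systemic RNAi, though spread varies between labs, so check your lines.

Inject your homozygous GFP strain at about 10 ng/µl with a red co-marker. Score adult alae in three lines against non-carrier siblings. Quantify nuclear GFP in hyp7, seam and intestine at L4, when the receptor is normally bright, to show reviewers where depletion happened. If larvae arrest, inject less.

If silencing spreads, degrade the fusion with an anti-GFP nanobody fused to ZIF-1, which should stay local. Get it from Addgene, amplify the hyp7-specific semo-1 (Y37A1B.5) promoter from genomic DNA, and include a nanobody-only control.

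If arrest persists or depletion is weak, add an auxin degron by CRISPR, express TIR1 from the semo-1 promoter, and start 1 mM auxin at L3. That also gives you control over timing.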